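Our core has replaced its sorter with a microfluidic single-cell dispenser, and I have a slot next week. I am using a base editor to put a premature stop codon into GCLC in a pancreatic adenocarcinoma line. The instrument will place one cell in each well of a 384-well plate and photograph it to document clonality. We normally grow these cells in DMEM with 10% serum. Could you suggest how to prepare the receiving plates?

Preload them with medium containing 3 mM freshly dissolved reduced glutathione plus 100 µM β-mercaptoethanol, and continue both permanently. However gently they are dispensed, GCLC-null pancreatic cells die mainly by apoptosis, so ferroptosis blockers address the wrong problem. Glutathione ethyl ester may not replenish them, and glutathione by itself sustains about four days of growth but hardly any colonies. Findings differ between labs, so take the supplements away from spare cells for 96 hours. If BODIPY C11 oxidation rises and 10 µM vitamin E rescues, add ferroptosis protection too.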